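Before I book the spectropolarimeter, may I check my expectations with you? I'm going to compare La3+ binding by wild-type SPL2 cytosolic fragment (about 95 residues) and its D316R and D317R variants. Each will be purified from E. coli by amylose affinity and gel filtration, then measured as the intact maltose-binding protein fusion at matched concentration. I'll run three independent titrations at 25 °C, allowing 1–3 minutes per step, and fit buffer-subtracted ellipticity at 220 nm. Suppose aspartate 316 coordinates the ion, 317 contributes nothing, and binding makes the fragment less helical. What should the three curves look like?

Ellipticity at 220 nm reports on the whole fusion, and buffer subtraction leaves the contribution of MBP in place. With about 370 residues against the fragment's 95, MBP will supply most of the negative signal. A constant background changes neither the midpoint nor the absolute amplitude of a titration, but it makes the fractional change small. As a rough estimate, losing ten helical residues would alter the total by about 5%, which is measurable with ordinary signal averaging. Dilution also makes the signal less negative, so added volume needs correcting if it approaches even 1%.

The background might not be constant, however, because La3+ can associate with carboxylates on MBP. Sharing the tag would not fully cancel this, since ion taken up by MBP could shift all the apparent dissociation constants. To erase the comparison, though, MBP would have to sequester most of the added ion, change structure as much as the fragment does, or block its site. MBP is a stable protein without a specialised lanthanide site, and it usually leaves a fused domain accessible. Weak surface binding is more likely to cause modest shifts or drift at high concentrations. An MBP-only titration would measure any such drift.

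An arginine at 317 could also weaken binding through its nearby positive charge. On the stated assumption that this position contributes nothing, any such shift should be minor compared with losing a coordinating carboxylate.

The wild-type curve should therefore start strongly negative, become modestly less negative as La3+ is added, and level off. D317R should approximately overlay it, with a similar amplitude and apparent dissociation constant. D316R should be shifted to higher La3+ concentrations, appearing shallow or nearly flat if binding is too weak for the range tested. Plotting the change from each protein's own zero-La3+ reading will show this most clearly.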